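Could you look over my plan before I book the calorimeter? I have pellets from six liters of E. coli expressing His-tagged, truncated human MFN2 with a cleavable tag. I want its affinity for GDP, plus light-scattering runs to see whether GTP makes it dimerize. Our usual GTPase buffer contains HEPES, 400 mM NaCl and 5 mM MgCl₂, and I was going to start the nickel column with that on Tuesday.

A quick run in that buffer would undercount binding sites and understate GTP-induced assembly. Your MFN2 would arrive largely as dimers, still holding nucleotide from the bacteria. Encourage release by using high salt and withholding magnesium until the last column.

Keep everything at 4 °C and pH 7.5, with 2.5 mM β-mercaptoethanol through step 3.

1. Lyse in 50 mM HEPES, 1 M NaCl, 30 mM imidazole, 1 mM PMSF and 1 µM DNase I.
2. Wash the nickel resin with 20 mM HEPES, 1 M NaCl and 30 mM imidazole, then elute with imidazole raised to 300 mM.
3. Cleave during overnight dialysis against 20 mM HEPES and 800 mM NaCl. Remove the protease and repeat the nickel step, recovering protein with wash buffer.
4. Gel-filter into 20 mM HEPES, 150 mM KCl and 5 mM MgCl₂.

Verify that the product is monomeric and that a denatured sample releases no nucleotide detectable by HPLC. Then titrate 80 µM protein with 1–2 mM GDP. For assembly, give 50 µM protein two hours with 500 µM GTP at room temperature.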